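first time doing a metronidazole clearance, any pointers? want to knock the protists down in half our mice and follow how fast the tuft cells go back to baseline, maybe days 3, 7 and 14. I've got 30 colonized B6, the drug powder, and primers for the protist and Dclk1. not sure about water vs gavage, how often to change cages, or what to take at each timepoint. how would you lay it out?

I'd use drinking water, with metronidazole at 2.5 g/L plus 1% sucrose for the full 14 days, and give controls sucrose alone. Gavage gives more reliable dosing and is the better choice if they won't drink, but means daily handling.

1. Confirm colonization in every mouse by pellet qPCR. Take six at day 0, then four treated and four controls at each of days 3, 7 and 14. Balance sex and starting load, and spread each group across at least two cages.
2. Protect bottles from light and replace the solution every two or three days. The drug dissolves slowly, so allow time for stirring.
3. Weigh mice and bottles daily for the first week, because the bitter taste can cause dehydration. Increase the sucrose in both groups if intake drops, and agree on weight-loss limits and a gavage dose with your vet beforehand.
4. Change cages at the start, daily for three days, then every two or three days, since mice reinfect themselves from feces. Match this in controls, but always handle treated cages first.
5. Collect pellets on days 0, 1, 2, 3, 5, 7, 10 and 14, so you can relate the tuft cell decline to when the protists actually disappeared.
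6. At each harvest, do a cecal wet mount and freeze cecal contents. Save the last centimeter of ileum for RNA and Swiss-roll the adjoining 6 to 8 cm for DCLK1 staining. Cell counts make the best main readout, with Dclk1 qPCR as support.

Expect tuft cells to lag behind clearance, since the epithelium takes three to five days to turn over and some tuft cells last longer. Try to add a few age-matched, protist-free B6 to define baseline, ideally with some on the drug, because metronidazole also kills anaerobic bacteria. If you want to claim eradication, keep a couple of extra treated mice off the drug for two to three weeks and retest them.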